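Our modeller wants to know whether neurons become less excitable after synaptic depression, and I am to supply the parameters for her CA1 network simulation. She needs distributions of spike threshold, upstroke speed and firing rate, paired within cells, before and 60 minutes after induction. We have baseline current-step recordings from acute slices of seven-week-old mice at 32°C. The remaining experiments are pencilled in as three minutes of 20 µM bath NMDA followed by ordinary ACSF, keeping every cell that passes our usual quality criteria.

Her distributions will contain only cells that last the hour, and with plain washout in slices this mature, some may depolarize and never come back. Residual NMDA probably sustains current while depolarization relieves magnesium block. The bath fraction remaining is exp(−flow × time/volume), so a 2 mL chamber at 3 mL/min takes two minutes to clear 95%. Our quality filter could then hand her the properties of unusually resistant neurons. I should stop receptor activation with APV, which still permits depression when it follows induction.

1. I will prepare carbogenated ACSF containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. I will prime separate lines for ACSF, 20 µM NMDA and 100 µM APV, with equal delays. The antagonist must arrive just as NMDA delivery ends.
3. I will collect baseline current steps and evoked currents at 32°C and 3 mL/min.
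4. I will give NMDA for three minutes, go directly to APV for five, and finish in ACSF.
5. I will confirm that firing subsides within several minutes and resting potential settles near baseline, then repeat the measurements at 60 minutes. Evoked currents should be down by roughly a third. If they are unchanged, I will look for early APV or carryover.
6. I will interleave time-matched controls given APV alone. Threshold can rise and the upstroke can slow through recording alone, so she needs the difference between the groups' changes.
7. To check specificity, I will keep APV present throughout induction in some slices, which should prevent depression.

Recovered cells may still fire less during long steps, so that alone is no reason to reject them. I have no measured failure rate for plain washout, nor separate benefits for APV, magnesium and ascorbate. I will therefore count cells that fail to repolarize in each group, starting with a pilot, and send those counts with the parameters.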